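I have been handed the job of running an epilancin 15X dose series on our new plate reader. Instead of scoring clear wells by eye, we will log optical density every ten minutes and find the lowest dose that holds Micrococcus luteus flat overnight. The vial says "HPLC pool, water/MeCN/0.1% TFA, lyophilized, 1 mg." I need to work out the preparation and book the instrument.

Before anything goes into water, I must freeze-dry this peptide from 2 mM HCl at least three times. The label tells me its basic residues still hold trifluoroacetate, which can make it seem far less active than it is. Reading growth continuously will not help, because the problem is in the sample.

Could I just include wells with trifluoroacetate alone? They would probably grow normally and falsely reassure me, since they cannot show what it does to the peptide. Redrying from water would not remove it either.

So I will add 3 mL of the dilute acid, freeze in liquid nitrogen, dry overnight and go through all that twice more. I will not hurry things with concentrated acid, which puts the dehydro residues at risk. Then I can add sterile water and measure how much peptide I actually recovered. That means booking the reader for next week.

I have no reliable figure for the improvement in this setup. I will save a little original solid and run replicate curves for both forms at the same molar doses.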